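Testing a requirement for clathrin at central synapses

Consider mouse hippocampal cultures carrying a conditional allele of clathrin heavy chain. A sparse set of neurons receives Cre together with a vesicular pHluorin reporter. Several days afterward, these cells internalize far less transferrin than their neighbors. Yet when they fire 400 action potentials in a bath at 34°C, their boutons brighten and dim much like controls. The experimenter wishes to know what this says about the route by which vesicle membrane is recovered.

Cre removes the gene, but existing clathrin disappears over days, and the amount left in these cells is unknown. Poor transferrin uptake cannot stand in for that measurement. With about a quarter remaining, uptake is largely lost while retrieval is close to normal. At about an eighth, retrieval collapses. Neither a warm bath nor a long train can be relied on to avoid this. The following procedure tests dependence.

1. Prepare enough sister cultures to follow depletion to about 90% or more. Sample every day once loss approaches 70%, since a few percentage points can change the outcome.

2. Stain for clathrin at each time. Calculate the residual fraction as (transfected soma − background)/(untransfected neighbor − background). Let this value set the endpoint, because cultures lose protein at different speeds.

3. Assay transferrin uptake and retrieval on matching days. Convert pHluorin traces to (F − baseline)/(peak − baseline), as depletion also reduces responses to long trains. Express the initial decay in percent per second, since nearly flat traces yield unreliable time constants.

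4. Plot both readouts, as percentages of control, against residual clathrin, and find where each drops. This is the decisive step. If retrieval never drops, state only that it tolerates the depletion attained. Place conflicting reports on the same axis before proposing different pathways.

5. Validate any block. Wild-type clathrin should restore retrieval, other endocytic proteins should be unchanged, and external acid should quench the persistent fluorescence, showing that the reporter still faces the bath.

The thresholds rest on somatic staining in one preparation, and findings vary among laboratories, so check them against the curve from your own cultures. Deeper depletion is also longer depletion, and rescue does not rule out all indirect effects. Finally, imaging after trains cannot resolve ultrafast endocytosis or reveal which step has failed.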